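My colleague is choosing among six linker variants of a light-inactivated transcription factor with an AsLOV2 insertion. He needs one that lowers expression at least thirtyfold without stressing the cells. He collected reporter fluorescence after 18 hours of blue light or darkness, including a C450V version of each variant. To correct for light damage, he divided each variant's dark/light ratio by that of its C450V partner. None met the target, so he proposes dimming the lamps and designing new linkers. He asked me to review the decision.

The decision should wait, because the correction assumes that C450V cannot switch. Over an overnight exposure, even a dim one, it can still respond tenfold or more in the parent's direction. Dividing by that response would shrink a good switch by the same factor and blame the difference on damage. Removing the cysteine prevents the flavin adduct, but signaling may continue through flavin photoreduction. That explanation is plausible but unproven.

I recommend the following steps.

1. Make Q513L versions, in full-length phototropin numbering. This mutation disrupts the relay from the flavin to the Jα helix and is the better first dark-state control. C450A blocks the same step as C450V and should not be presumed safer.
2. Run these beside the parents, the C450V versions and the factor lacking AsLOV2, in light and darkness, at the original intensity for 18 hours.
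3. Keep the full wild-type detection range for every mutant. This also applies if he adds I532E/A536E, which can switch about as much as C450V.
4. Measure plain cells and calculate (dark − background)/(light − background).
5. Accept each Q513L control only if its ratio is near one and its absolute output resembles its parent's in darkness. An inactive protein would pass on ratio alone.
6. Judge general light effects from the factor lacking AsLOV2 and the validated controls. If those are flat while C450V responds, suspect residual switching, drop the division, and compare the parents' own ratios with the thirtyfold target.

Any follow-up needing a lit state minutes after illumination can use pre-illuminated V416L, which takes over an hour to recover, once it is shown to reach lit-state output in cells. DNA binding assays cannot replace these checks, since small affinity changes can accompany very large expression changes.

The evidence for Q513L is narrow, and other labs' results are mixed, so he should verify it with each linker before discarding any design.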